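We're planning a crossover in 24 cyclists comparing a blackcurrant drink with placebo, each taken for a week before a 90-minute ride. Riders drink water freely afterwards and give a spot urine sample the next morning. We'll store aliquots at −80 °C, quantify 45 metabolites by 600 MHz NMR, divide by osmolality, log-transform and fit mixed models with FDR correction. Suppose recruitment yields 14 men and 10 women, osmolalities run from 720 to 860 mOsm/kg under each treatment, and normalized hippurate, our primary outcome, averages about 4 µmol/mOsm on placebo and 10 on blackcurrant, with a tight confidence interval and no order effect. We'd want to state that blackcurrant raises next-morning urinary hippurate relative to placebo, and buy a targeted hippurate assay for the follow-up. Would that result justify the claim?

The denominator is my first concern, because exercise and free drinking change urine concentration, and a drink could add solutes of its own. But osmolality covers the same range under both treatments, and even its extremes differ by only about 1.2-fold, which cannot produce a 2.5-fold rise. At around 800 mOsm/kg, the means correspond to roughly 3 and 8 mmol/L. Those concentrations are easily measured by NMR, hippurate has strong aromatic signals, and it keeps well at −80 °C.

Could something else be supplying the hippurate? Tea, coffee and fruit all do, but each rider is their own control, and incidental dietary variation would mostly widen an interval that is tight. The ride affects renal handling, but it happens in both periods. The unequal numbers of men and women cannot confound a within-person comparison. Carryover would tend to shrink the difference, and there is no order effect to suggest it. Nor is this a lucky pick among 45 metabolites, since hippurate is the primary outcome.

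That leaves the drink's other ingredients. Benzoate, a common preservative, is converted directly to hippurate, so it would matter if only the active drink contained it. Nothing stated suggests that, and the fruit offers a sufficient explanation, since gut microbes turn its polyphenols into benzoate precursors. Even a preservative difference would leave the comparison between drinks valid, though it would weaken attribution to the fruit. Reading the labels would settle it.

I am confident that this result would justify the claim, which concerns next-morning urine and needs no proof of mechanism or total daily excretion. I would confirm from the ingredient lists that the drinks do not differ in added benzoate, report that the blackcurrant drink raises osmolality-normalized urinary hippurate about 2.5-fold relative to placebo, and buy the targeted assay.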